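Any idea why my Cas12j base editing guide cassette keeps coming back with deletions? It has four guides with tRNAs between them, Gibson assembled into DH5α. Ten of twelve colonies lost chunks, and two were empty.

The repeats are the likeliest cause. Each unit carries the same Cas12j direct repeat and probably the same tRNA, so ends exposed during Gibson assembly can anneal to the wrong copy and skip whole units. Repeats can also delete during PCR or in the bacteria, even in recA-deficient DH5α. The two empties are probably just uncut or carried-over backbone.

Run your insert on a gel and sequence three or four bad clones. A ladder or smear means the trouble starts before assembly. A clean insert with deletions running from repeat to repeat points to Gibson or the bacteria, and a clone that becomes mixed on regrowth implicates the bacteria. If the breakpoints fall outside the repeats, especially in the editor, suspect toxicity and build the cassette in a separate plasmid.

I'd rebuild by Golden Gate, with a distinct four-base overhang inside each spacer so that every junction is unique. Make each unit separately from oligos or a single-copy template, and check for internal BsaI or BsmBI sites. Use about 75 ng of backbone with a twofold molar excess of each insert, and run 30 cycles of five minutes at 37°C (42°C for BsmBI) and five at 16°C, finishing with five at 60°C. A backbone with an RFP dropout makes empties obvious.

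If your editor is engineered Cas12j-8, I'd also drop the tRNAs, which removes much of the repeated sequence. Even with its RuvC site inactivated, it can edit from a plain U6-driven array of three repeat-spacer units in transfected 293T cells. Four guides, other cells and other Cas12j proteins are less certain, so compare each site against a mix of the single guides.

Transform NEB Stable or Stbl3, grow at 30°C, and avoid overgrown cultures. Pick a dozen colonies, including small ones, and screen by a digest that releases the cassette, since colony PCR across repeats can create false deletions. Confirm by whole-plasmid sequencing, and again after scaling up.

If it still deletes, use a low-copy backbone and, if you kept the tRNAs, a different one at each junction, or order it as a verified clone. Meanwhile, cotransfecting four single-guide plasmids will get you editing data.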